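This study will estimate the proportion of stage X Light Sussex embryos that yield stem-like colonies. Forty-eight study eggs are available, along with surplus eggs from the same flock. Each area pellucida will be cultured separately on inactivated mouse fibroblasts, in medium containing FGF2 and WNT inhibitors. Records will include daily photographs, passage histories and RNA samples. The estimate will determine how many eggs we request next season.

**Fixed conditions.** All study embryos will be seeded on mitomycin-inactivated STO cells with IWR-1, XAV-939 and 4 ng/mL FGF2. Primary mouse embryonic fibroblasts will not be substituted. Although customary, they let most chicken cells differentiate in this medium, even with both inhibitors, and could lower success from a large majority to roughly a tenth. We would then wrongly blame the flock.

**Preliminary check.** Evidence across breeds is thin, so surplus embryos will be used to qualify the STO batch and inhibitor doses.

**Primary outcome.** Efficiency equals embryos yielding flat colonies with large nuclei and prominent nucleoli, divided by embryos seeded. We will report it with a 95% binomial confidence interval and name the feeder.

**Identity.** We will assess SSEA-1, three-germ-layer differentiation in embryoid bodies, and POUV, SOX2 and NANOG relative to fresh blastoderm.

**Interpretation.** Widespread early differentiation will prompt a feeder check, with FGF2 held constant. Weaker expression than blastoderm and decline after several passages are expected. Efficiency will not be presented as a rate of establishing stable lines.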